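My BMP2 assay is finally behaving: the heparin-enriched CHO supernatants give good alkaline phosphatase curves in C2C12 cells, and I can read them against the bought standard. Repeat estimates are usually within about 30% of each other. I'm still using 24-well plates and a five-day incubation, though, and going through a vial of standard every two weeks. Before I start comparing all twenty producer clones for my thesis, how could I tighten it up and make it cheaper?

Move to 96-well plates with a three-day incubation, and replace most of the bought standard with your own reference. The smaller wells alone cut BMP2 use about fivefold. Your 30% agreement is respectable for this assay, so you are refining something that works.

Start with 5,000 C2C12 cells per well, and treat the next morning in 100 µL, keeping your current serum concentration. Use six twofold or threefold dilutions in duplicate, with a reference curve on every plate and PBS in the outer wells. At 72 hours, wash, lyse in 50 µL of phosphate-free buffer with 0.1% Triton X-100, add pNPP, and read the rate at 405 nm. Compare days three and four once against your current format, and take the shortest that gives a good curve.

For the reference, pool enough enriched supernatant for the whole thesis and freeze single-use aliquots at -80°C in low-binding tubes with 0.1% BSA. Calibrate it against the bought standard in three independent runs, then recheck every few months. Fit sample and reference curves with a shared slope and plateaus, provided they look parallel, and report relative potency. Also bank the C2C12 cells at one passage, keep stock cultures below about 70% confluence, and reserve one serum lot, since their responsiveness drifts.

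The clone comparison may vary more upstream than in the assay. Seed the producers equally, harvest on the same day, and record viable counts so you can report output per cell per day. Try a few supernatants without enrichment, with parental CHO medium spiked with BMP2 as a recovery check. If they read well, you can drop the heparin step and its variable losses. Otherwise, keep it and match the salt across wells.

Screen all twenty once, then retest the best five from three independent cultures, treating differences under about 1.5-fold in the first screen as ties. Freeze every clone before you start, because expression can slip while you are ranking them.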